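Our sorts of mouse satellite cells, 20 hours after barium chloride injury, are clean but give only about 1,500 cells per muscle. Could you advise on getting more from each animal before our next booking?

Check your injection volume first. Barium chloride kills satellite cells as well as fibers, and at 20 hours the survivors have not yet divided. The common 50 µL kills more and delays division, so use 10 µL of 1.2% along the tibialis anterior. Even then, expect half the uninjured yield or less. The best volume is uncertain, so pilot it and check sections for uninjured patches.

1. Pool both tibialis anterior and both gastrocnemius muscles, if your approval allows injecting them, piloting the gastrocnemius volume separately. If the question permits, harvesting at 60 to 72 hours should give several times more cells, but they will be proliferating myoblasts.
2. Release more cells by mincing finely and shaking at 37°C in collagenase II at 700 to 800 U/mL for 60 minutes. Follow with 30 minutes in collagenase and dispase, then ten passes through a 20-gauge needle. Redigest any remaining fragments.
3. Limit handling losses by diluting the digest well, spinning at 500 g for 10 minutes, rinsing the 40 µm strainer and collecting into serum-coated tubes containing medium.
4. Widen the scatter gate, because activated cells are larger, and backgate from VCAM1 or integrin alpha 7. Avoid requiring high CD34, which falls with activation. Use a 100 µm nozzle and dilute the sample if aborts are high.

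Before the booking, run injured and uninjured muscle on an analyzer with counting beads. Low numbers in both implicate the preparation, while a deficit only after injury suggests cell death or gating, which Pax7 counts on sections help distinguish. Good counts in both point to losses at the sorter.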